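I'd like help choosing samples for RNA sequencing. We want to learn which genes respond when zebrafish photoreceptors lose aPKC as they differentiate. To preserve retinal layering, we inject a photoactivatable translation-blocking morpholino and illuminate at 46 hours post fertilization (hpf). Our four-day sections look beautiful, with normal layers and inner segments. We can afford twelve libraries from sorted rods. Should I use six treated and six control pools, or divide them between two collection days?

Hold the libraries until you have moved illumination earlier, because your treated rods may have begun differentiating with plenty of aPKC. Blocking translation leaves existing kinase in place, and depletion can take most of a day. You allowed only six hours before onset at 52 hpf, which could explain those normal inner segments.

1. Take onset minus about 22 hours as your starting point, and illuminate at 30 hpf. Residual protein probably protects early layering.

2. Because that lead is only approximate, also try 24, 36 and 42 hpf. Stain each group for aPKC at 52 hpf.

3. Adopt the latest time that clearly shortens the apical domain while preserving the layers.

4. Count rods before planning the sort. You may lose half to three quarters and need more larvae per pool.

5. Then sequence six treated pools at four days, each paired with injected, unilluminated clutchmates that you have checked for leaky knockdown.

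If treatment must start late, use a direct kinase inhibitor at about 50 hpf instead.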